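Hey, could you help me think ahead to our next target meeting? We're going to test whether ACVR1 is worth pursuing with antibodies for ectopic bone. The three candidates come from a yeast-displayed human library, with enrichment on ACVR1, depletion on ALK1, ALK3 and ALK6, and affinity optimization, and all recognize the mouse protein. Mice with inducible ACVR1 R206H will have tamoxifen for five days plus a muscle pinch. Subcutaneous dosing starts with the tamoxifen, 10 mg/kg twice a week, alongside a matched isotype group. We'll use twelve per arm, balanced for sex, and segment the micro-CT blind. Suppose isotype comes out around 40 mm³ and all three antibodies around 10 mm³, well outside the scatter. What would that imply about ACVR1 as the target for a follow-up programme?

The first question is where the antibodies go once injected. Binding to related receptors could reduce bone without involving ACVR1, and library depletion does not guarantee specificity after affinity optimization. However, the closest relative, ALK1, and the main osteogenic alternatives, ALK3 and ALK6, were all selected against. All three candidates would have to retain enough cross-reactivity to give the same 75% reduction, in a disease driven by mutant ACVR1. That is unlikely, particularly if their sequences are unrelated.

Once bound, a bivalent antibody can pair R206H receptors and activate them even while blocking ligand. This is a real hazard for the target, but if it dominated here, bone would increase. The supposed result shows net inhibition in these mice.

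Finally, micro-CT counts only mineralized tissue, so a lesion held at the cartilage stage would be missed. A delay could contribute at an early endpoint, which histology or a later scan would reveal, but it would still reflect an effect on ossification. Induction is unlikely to differ between arms, because an extracellular antibody has no evident route to blocking tamoxifen-driven recombination.

A fall from about 40 to 10 mm³ with all three antibodies would therefore be good evidence that ACVR1 is an antibody-tractable target, and would justify a follow-up programme. The claim supported is prevention of injury-induced bone in the R206H model, since dosing began with induction. Next steps would be confirming selectivity of the final clones, checking for agonism on human R206H, and testing durability and delayed dosing.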